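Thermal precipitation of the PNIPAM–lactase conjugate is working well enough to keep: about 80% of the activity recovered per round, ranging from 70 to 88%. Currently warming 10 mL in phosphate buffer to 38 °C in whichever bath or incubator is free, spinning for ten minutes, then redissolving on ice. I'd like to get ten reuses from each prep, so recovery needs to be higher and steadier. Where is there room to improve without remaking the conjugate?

Your best gain is probably keeping everything warm through the spin, since cooling towards 32 °C lets the conjugate redissolve. Use one water bath, allow ten minutes after a dummy tube reaches 38 °C, prewarm the rotor and remove the supernatant immediately. Incubators warm 10 mL slowly, which could explain the scatter.

To locate the remaining loss, assay the supernatant and redissolved pellet for one round. Activity in the supernatant means incomplete capture. Try 0.1 to 0.2 M salt to lower the cloud point, using KCl if yours is a yeast lactase, and spin at around 10,000 g if the tubes allow. Slower warming in the bath or a longer warm hold in salt may also help, since both favour larger particles that pellet more easily. Failing that, add 1 to 2 mg/mL free PNIPAM as a carrier. Test each on an aliquot first.

If the two fractions don't add up, suspect undissolved pellet or wall losses, then inactivation. Keep to one low-binding tube and mix gently in cold buffer until fully clear, which can take much longer after a long hold in salt. An aliquot warmed and cooled without spinning will reveal heat damage, in which case use salt and precipitate a few degrees lower.

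Aim for at least 95% per round, which leaves about 60% after ten recoveries, compared with 11% at your current rate.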